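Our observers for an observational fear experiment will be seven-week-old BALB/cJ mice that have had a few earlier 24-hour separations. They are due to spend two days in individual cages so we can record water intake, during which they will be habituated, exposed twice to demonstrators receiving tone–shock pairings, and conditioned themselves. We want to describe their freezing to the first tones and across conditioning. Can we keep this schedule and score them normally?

An observer's freezing arises from two experiences: witnessing the demonstrators and then receiving shocks itself. Responses to the first tones give the cleaner view of socially acquired fear, while later responses also reflect direct conditioning.

Housing becomes a problem in young C57BL/6J observers with repeated earlier 24-hour isolations. About two days alone lowers their freezing, mainly during their own tone–shock trials, so those mice should stay with cagemates.

Your observers are BALB/cJ, however, and two days of isolation does not change freezing in that strain. Whether the C57BL/6J drop comes from a smaller social boost or a general reduction in conditioning or freezing makes no difference to your decision. You should expect little socially acquired freezing, but BALB/cJ observers show little when they live in groups too. A weak response to the opening tones would be no reason to blame the cages.

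Keep the individual cages and collect your water measurements. Score the initial tone-only responses separately from those after shocks start, and report both as usual.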